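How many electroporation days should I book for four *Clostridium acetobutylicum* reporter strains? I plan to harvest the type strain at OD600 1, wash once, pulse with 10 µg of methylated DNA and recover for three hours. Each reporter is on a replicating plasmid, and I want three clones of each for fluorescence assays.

**Best answer:** Your schedule rests on cells from a fairly dense culture, and older cells may take up DNA less readily. That costs you extra days only if the job needs more transformants than such cells supply. It can for a library, where harvesting five times more culture at OD600 0.2–0.25 and washing twice may help enormously. Labs report mixed results, so check that gain if you ever need it.

You, however, need three clones per replicating plasmid. Even a modest thousand transformants per microgram would give about ten thousand per pulse, so the classic method is ample. Book one day, harvest at OD600 1 and pulse all four constructs as planned. Plate dilutions to get separate colonies, allow a few days for growth, and pick your three of each.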